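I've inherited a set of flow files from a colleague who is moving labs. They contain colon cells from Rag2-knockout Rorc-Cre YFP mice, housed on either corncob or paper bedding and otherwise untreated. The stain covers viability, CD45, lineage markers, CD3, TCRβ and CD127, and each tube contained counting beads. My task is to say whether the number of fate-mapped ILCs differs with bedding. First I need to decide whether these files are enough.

My first question is what else could be YFP-positive and CD3-negative. In mice with T cells, the answer is αβ T cells that have turned down their surface receptor. They carry the reporter and can outnumber the ILCs in that gate, so I would want a CD5 stain to remove them.

These animals lack Rag2, however. They cannot rearrange antigen receptor genes and have no mature T cells, and nobody has transferred any into them. That source of contamination is absent, so the files are sufficient without CD5 and need no correction.

I'll gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, YFP-positive cells, with the same boundaries for both groups. For each tube, I'll divide gated events by bead events, multiply by the number of beads added, and divide by the fraction of the colon preparation stained. Then I'll compare bedding groups, accounting for shared cages.

I'll call these cells fate-mapped ILCs. YFP also marks past RORγt expression, so this panel cannot tell me how many are currently ILC3s.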